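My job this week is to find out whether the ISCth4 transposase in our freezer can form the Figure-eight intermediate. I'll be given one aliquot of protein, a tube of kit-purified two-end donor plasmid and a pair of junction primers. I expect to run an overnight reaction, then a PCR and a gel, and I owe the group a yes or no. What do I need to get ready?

I need a restriction digest first. This enzyme joins ends detectably on linear donor, but not on supercoiled plasmid like mine, so a blank from uncut DNA wouldn't tell me the protein was dead. The reason is unsettled, but I don't need it to proceed. I'll make one cut, clear of the ends, flanks and amplicon, and only then add transposase. One-end donor and inactive enzyme will be separate negative controls. Because PCR also gives background bands, I'll clone the expected product and report yes only after sequencing shows joined ends with a flank-matching spacer.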